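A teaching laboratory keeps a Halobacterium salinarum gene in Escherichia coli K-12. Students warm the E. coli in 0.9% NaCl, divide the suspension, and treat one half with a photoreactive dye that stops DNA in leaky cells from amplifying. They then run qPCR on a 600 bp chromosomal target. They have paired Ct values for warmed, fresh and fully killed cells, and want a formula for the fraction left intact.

A hasty calculation would treat cycles as proportional to killing, although losing half the cells adds only one cycle.

Let N be the number of target copies, f the intact fraction, and a and b the fractions still amplifiable after dye treatment in intact and damaged cells.

1. The untreated half supplies N templates.
2. The treated half supplies N[af + b(1 − f)].
3. Efficient PCR doubles the product each cycle, so the delay obeys 2^−ΔCt = af + b(1 − f).
4. Fresh cells give a = 2^−ΔCt(fresh), and killed cells give b = 2^−ΔCt(killed).
5. When b is negligible, f ≈ 2^−[ΔCt − ΔCt(fresh)].

The last step fails at low survival for Halobacterium in strong brine, where salt and apparently the S-layer keep b at several percent. Reducing it takes EDTA spheroplasting in 2 M NaCl with 15% sucrose, plus a long target.

Here only the cloned gene comes from a halophile. The cells are E. coli K-12 in dilute saline, with no S-layer. The students should apply step 5 to their existing readings, with the routine check that killed cells shift by about ten cycles or more.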